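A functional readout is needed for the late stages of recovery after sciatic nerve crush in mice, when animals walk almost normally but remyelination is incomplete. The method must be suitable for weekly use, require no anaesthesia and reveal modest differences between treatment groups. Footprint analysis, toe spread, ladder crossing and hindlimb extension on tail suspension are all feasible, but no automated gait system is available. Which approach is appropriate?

I would use ladder crossing with irregularly spaced rungs, scored from video. It demands accurate paw placement, so it can reveal deficits after level walking has recovered. Footprint indices and toe spread usually approach baseline by three to four weeks after crush, and hindlimb extension is too coarse for modest differences.

- Use a horizontal ladder 60 to 100 cm long, with rungs about 2 mm thick spaced 0.5 to 2 cm apart, and the home cage at the end.
- Train for three days and record a baseline before surgery.
- Film four or five crossings weekly from the side and slightly below, using a phone at 120 frames per second or more.
- Change the rung pattern each week to limit learning, keeping it identical for all mice.
- Score blind, expressing slips, misses and corrections as a percentage of steps for each hindlimb.

Analyse the time course with a mixed model, treating the mouse as the experimental unit. Include shams to show whether a deficit remains detectable. If errors fall to sham levels, try a narrow or tapered beam.

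Behaviour can recover fully while myelin remains thin, so support any claim about remyelination with terminal nerve conduction and g-ratios.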